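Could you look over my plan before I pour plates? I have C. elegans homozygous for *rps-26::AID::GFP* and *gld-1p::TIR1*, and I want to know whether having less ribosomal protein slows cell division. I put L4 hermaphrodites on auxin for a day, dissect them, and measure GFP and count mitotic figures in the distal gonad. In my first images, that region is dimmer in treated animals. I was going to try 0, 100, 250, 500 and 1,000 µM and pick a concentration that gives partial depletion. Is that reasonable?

Yes, go ahead with that series. The time to worry about *gld-1p* is when you treat mothers to lower ribosomal protein in their hatchlings. There it can fail even at 1 mM, possibly because protein is replaced late in oogenesis, and you would switch to *sun-1p* before adjusting any dose. You are measuring in the distal gonad of the treated animal itself. That is where your driver mainly acts, and your images already indicate depletion there. Nothing has to carry over into offspring, so a new cross is unnecessary.

Stage the animals together and keep the temperature, exposure time and solvent concentration equal across plates. Use the same tagged strain as your zero-auxin control, because the tag can have small effects of its own. With fixed microscope settings, measure mean GFP in a consistently defined distal region, subtract background, and divide by the control mean.

Choose the lowest concentration that reproducibly gives the reduction you want. Then score mitotic figures as a fraction of progenitor nuclei, blind to treatment, and repeat on separate days.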